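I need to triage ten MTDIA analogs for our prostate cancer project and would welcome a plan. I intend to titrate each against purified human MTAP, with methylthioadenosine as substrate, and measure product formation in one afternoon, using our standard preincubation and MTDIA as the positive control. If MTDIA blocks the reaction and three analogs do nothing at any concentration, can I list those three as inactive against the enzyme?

Yes, you can. A quick positive control is misleading when the readout is cell growth, because cultured prostate lines given MTDIA and methylthioadenosine look resistant at four to six days and respond by day 12. Your assay uses purified enzyme. It has no cells to divide, make extra MTAP or draw on polyamine reserves, so that delay cannot arise. Run the afternoon assay, normalize the rates to vehicle, and fit the inhibition curves as usual. List the three flat analogs as inactive against MTAP over the tested range, and advance those that inhibit.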